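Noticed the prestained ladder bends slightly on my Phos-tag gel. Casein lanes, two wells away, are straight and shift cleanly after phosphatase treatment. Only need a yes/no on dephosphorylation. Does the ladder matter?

No, the ladder doesn't matter here. Prestained markers often bend on Phos-tag gels, commonly because EDTA in their buffer disturbs the metal that Phos-tag needs. Your casein lanes are straight and shift cleanly, so you have your yes, and there's no need to repeat the gel.

Just compare treated and untreated lanes directly, since ladders don't give reliable sizes on Phos-tag anyway. Next time, leave the ladder off or keep a lane of 1x sample buffer between it and your samples.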